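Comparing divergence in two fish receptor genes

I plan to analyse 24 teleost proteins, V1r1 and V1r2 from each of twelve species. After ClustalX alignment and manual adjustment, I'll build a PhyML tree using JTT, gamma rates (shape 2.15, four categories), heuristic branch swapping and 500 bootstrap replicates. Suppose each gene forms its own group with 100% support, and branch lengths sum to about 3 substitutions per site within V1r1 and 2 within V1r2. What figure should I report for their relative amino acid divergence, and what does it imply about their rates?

The obvious reading is that V1r1 has accumulated 3/2, or about 1.5 times, as much amino acid change per site as V1r2. Both genes come from the same twelve species, so, provided each set consists of orthologues, the two subtrees span the same total evolutionary time. Time therefore cancels, and the ratio of summed branch lengths is also the ratio of average substitution rates. The long branch connecting the two groups belongs in neither sum.

One thing that could undo this is the heuristic search settling on a local optimum, so that a different starting tree would give a different branching pattern. To change your answer, though, that would have to move sequences between the gene groups or greatly alter their summed lengths. Two groups separated with 100% bootstrap support are very unlikely to exchange members, and 24 sequences make a small search problem. Competing trees would mostly differ at short, weakly supported internal branches within each group. Rearranging those changes which species appear as closest relatives, but it leaves the amount of change needed to explain the sequences nearly the same. As a rough estimate, the totals might move by a few percent, whereas erasing your difference would require V1r1 to lose a third of its length or V1r2 to gain half.

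The straightforward reading holds. Report subtree lengths of about 3 and 2 substitutions per site under JTT with gamma rates, making V1r1 roughly 1.5 times as divergent as V1r2. This is consistent with weaker purifying selection on V1r1, although protein branch lengths alone do not identify the cause. Averaged across sites and across these teleost lineages, V1r1 has evolved about 50% faster at the amino acid level.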